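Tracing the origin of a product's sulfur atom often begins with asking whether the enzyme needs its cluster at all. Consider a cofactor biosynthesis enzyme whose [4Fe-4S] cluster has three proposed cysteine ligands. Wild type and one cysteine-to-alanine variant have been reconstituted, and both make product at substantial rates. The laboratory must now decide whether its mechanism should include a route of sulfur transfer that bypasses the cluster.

Establish that the supposed cluster-free protein really lacks a cluster before drawing any mechanism. With two cysteines remaining, a site may refill during reconstitution and deliver roughly two-thirds of normal turnover. That activity would then be credited to a bypass that does not exist.

Measure A410/A280 on freshly purified proteins with equal air exposure, and again after identical reconstitution and desalting. At each stage, divide the variant's ratio by that of wild type. Recovery from a low value to nearly one disqualifies the variant as a negative control.

Next, complete the set of single, double and triple substitutions. Reconstitute them all, use the triple to estimate nonspecific absorbance, and compare rates at equal loading within the assay's linear range. Verify folding, and check the clusters by EPR and iron and sulfide analysis.

If activity dwindles to background across the series, the data give no reason to propose a bypass. Turnover by a demonstrably cluster-free triple would justify investigating one. How often enzymes tolerate a missing ligand is poorly known, so each needs its own test.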